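Can taking something out of a sample make a signal grow? In plasma mass spectrometry, removing most sodium can strengthen the signals of certain polar amino acids, even though they are measured bound to sodium. The abundant salt probably suppresses the formation of detectable ions.

Similarly, enzymes can fail to detect a diatom's secreted sugar polymer in concentrated medium, yet find it after chromatography. Other polymers possibly inhibit them. A weak response in either test may reflect the surrounding mixture more than the amount of target.

**Exercise**

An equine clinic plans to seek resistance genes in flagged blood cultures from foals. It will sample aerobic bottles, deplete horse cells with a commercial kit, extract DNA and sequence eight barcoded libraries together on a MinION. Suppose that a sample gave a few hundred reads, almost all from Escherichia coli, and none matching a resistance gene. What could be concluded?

**Solution**

The inference rests on silence from a detector fed a heavily processed sample. Accompanying substances can cause such silence, turning positives into negatives. The genes correspond to the amino acids or polymer, and the pores to the ion source or enzymes. Here, however, added treatment is the suspected source of interference. E. coli is probably present, but with so little of its genome read, calling the genes absent could conceal resistance.

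Depleted extracts from human blood cultures can kill pores, probably through carryover. Untreated broth already yields mostly microbial DNA, so depletion offers only about 1.6-fold more. Both points need checking in foals. Inspect pore survival, then extract 1–1.5 mL of untreated broth with an inhibitor-removal kit. Bead-clean if A260/230 is below 2.2, and sequence on a fresh flow cell, which should last longer if the suspicion is right. Count and remove horse reads computationally, and reach 25× bacterial coverage before reporting a gene as undetected.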